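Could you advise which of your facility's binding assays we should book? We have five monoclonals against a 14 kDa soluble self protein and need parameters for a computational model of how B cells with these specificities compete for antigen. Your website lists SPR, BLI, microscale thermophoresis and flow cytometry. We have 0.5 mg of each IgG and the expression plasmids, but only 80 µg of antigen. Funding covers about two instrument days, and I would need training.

Book one day each of SPR and flow cytometry, including training. SPR gives on-rates and off-rates and handles 14 kDa better than BLI, but antibodies may rank differently as B cell receptors. If results disagree, model the cell values.

Capture each IgG on an anti-Fc chip, aiming for a maximum antigen response of 20 to 50 RU. Run replicate single-cycle kinetics at 37°C, with five concentrations from 1 to 100 nM. This should use under 20 µg of antigen and, provided it is monomeric, avoids avidity. Add pairwise blocking to learn which antibodies bind simultaneously.

Before flow, allow several weeks to express all five as membrane Ig in a B cell line. At matched surface Ig, titrate labeled antigen from physiological levels to saturation, then measure dissociation with excess unlabeled antigen. Use 50 µL stains to conserve antigen.

Thermophoresis is a fallback if the antigen sticks to the chip, but gives only affinity. Please send us the IgG species, isotypes and any affinity estimates so we can choose the chip.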